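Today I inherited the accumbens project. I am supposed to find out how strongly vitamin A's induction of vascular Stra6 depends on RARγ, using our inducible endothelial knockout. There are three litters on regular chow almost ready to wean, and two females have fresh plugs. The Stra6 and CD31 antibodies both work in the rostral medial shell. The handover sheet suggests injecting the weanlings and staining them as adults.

Those weanlings already have Stra6 switched on. If their vessels stay positive, I won't know whether another receptor is responsible or old expression has simply lasted. That can go on for weeks, so I can't count on waiting it out. I need deletion first and induction afterward.

Depleting from weaning might fail because of liver stores. I'll inject those litters at weaning and collect at ten weeks as a maintenance comparison.

The new pregnancies are my real experiment. They go on vitamin A-free food at embryonic day 14, and the pups stay on it, with regular weighing. At four weeks, knockouts and Cre-negative littermates get three daily intraperitoneal doses of 2 mg tamoxifen. At five weeks I'll supply 14,000 IU/kg vitamin A, and at six I'll perfuse.

I'll leave some of each genotype depleted, subtract their signal, and calculate 1 − (knockout rise / control rise), scoring strong and weak vessel staining separately. The evidence for this schedule is thin, so I must confirm deletion, low depleted staining and recovery of controls to supplemented levels.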